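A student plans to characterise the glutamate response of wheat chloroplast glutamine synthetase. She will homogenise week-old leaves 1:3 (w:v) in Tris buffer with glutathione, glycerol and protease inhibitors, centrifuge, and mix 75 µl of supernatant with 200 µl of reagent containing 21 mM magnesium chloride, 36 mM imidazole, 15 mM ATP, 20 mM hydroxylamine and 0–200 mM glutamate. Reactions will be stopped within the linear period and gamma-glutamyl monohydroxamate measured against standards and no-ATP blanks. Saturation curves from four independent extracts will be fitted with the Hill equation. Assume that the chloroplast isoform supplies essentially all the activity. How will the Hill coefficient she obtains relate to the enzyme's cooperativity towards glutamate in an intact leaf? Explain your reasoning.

Her Hill coefficient should be a reasonable estimate of the enzyme's intrinsic cooperativity towards glutamate in the leaf. A value near 1 would indicate little or none, and a value reproducibly above 1 would indicate positive cooperativity.

Cooperativity arises from interactions between active sites within the assembled enzyme, so what matters is whether that assembly survives extraction. Homogenising dilutes the leaf contents roughly fourfold, and the assay dilutes them another 3.7-fold, giving about 15-fold overall and considerably more relative to the stroma. Could losing the crowded environment, which favours protein association, change the coefficient? For that to happen, dilution would have to produce a different assembly that was still active but responded differently to glutamate. This is unlikely. Plant glutamine synthetase is a decamer of two five-membered rings that ordinarily remains assembled through purification, which removes crowding altogether. Its active sites also lie between neighbouring subunits, so any free monomers would be inactive. Their formation would mainly lower the maximum rate, leaving the shape of the curve to the intact enzyme.

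The assay is also suited to measuring that shape. After mixing, ATP is about 11 mM, and magnesium and hydroxylamine are each about 15 mM, so glutamate is the limiting substrate. Stopping within the linear period gives initial rates, the blanks remove ATP-independent background, and having one dominant isoform avoids blending curves with different affinities.

She should fit each extract against the final glutamate concentrations, which run from 0 to about 145 mM, and report the mean of the four coefficients with its confidence interval as her estimate of the enzyme's cooperativity.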